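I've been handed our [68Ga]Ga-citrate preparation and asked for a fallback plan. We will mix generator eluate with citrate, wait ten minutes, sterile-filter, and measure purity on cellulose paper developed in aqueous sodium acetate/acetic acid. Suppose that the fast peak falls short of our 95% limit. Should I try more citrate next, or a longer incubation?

Either way, I'd be judging success by distance travelled and nothing else. Different species can end up together, and I'd naturally give their sum the name I wanted. Nanodiscs, little belted patches of membrane, show how ambiguous position is: one holding two proteins can leave a sizing column with a smaller-belted disc holding one, probably because the extra protein displaces lipid.

So where does my starting material go? On cellulose in this buffer, free gallium can appear both near Rf 0.2 and near 0.95, where the product runs. A disappointing batch could be worse than it looks, and I might stop adjusting it too soon.

The first thing to change is therefore the strip. I'll use iTLC-SG with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Since experience differs between labs, I'll confirm that eluate gives just one peak, near 0.1, and product runs near 0.9. Before altering the labelling, I'll also run iTLC-SG in acid-citrate-dextrose, where only colloid stays behind, to learn which impurity needs fixing.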